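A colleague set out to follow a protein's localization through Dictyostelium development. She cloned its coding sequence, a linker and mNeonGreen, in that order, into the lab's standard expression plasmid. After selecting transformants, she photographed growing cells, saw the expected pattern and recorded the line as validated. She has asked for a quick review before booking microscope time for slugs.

Rebuild the reporter as mNeonGreen, linker, partner and stop codon, provided the partner tolerates an N-terminal tag. If the tag has to come last, use Achilles.

Her present design leaves the C-terminus of mNeonGreen free. Such reporters can perform well during growth and then lose most of their signal in slugs, so her photographs cannot validate the line for development. Degradation is the suspected cause. A promoter swap is unlikely to help, because the loss occurs under both act15 and coaA.

The effect is not seen consistently across labs, and rescue by reversal is established only for Lifeact. She should therefore compare both orientations with an Achilles fusion, matching the vector, promoter and imaging settings. For each, she should measure background-subtracted intensity in growing cells and in the front and back of about ten slugs, then divide the slug median by the growing-cell median. A ratio far below that of Achilles points to the fluorophore or its position. Finally, she should look for aggregates and confirm the pattern with an independent marker.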